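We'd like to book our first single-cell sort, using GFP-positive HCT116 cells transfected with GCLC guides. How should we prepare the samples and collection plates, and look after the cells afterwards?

I'd sort 48 to 72 hours after transfection, one live GFP-positive cell per well, into three or four 96-well plates per guide. HCT116 clones well, so that should give you dozens of colonies. Ask for a 100 µm nozzle and single-cell mode, and check the facility's biosafety requirements when booking.

The main risk is that GCLC nulls die alone, leaving you mostly with clones that retain function. I'd add 3 mM reduced glutathione (0.92 mg/mL, freshly dissolved) plus 100 µM β-mercaptoethanol from transfection onwards, refreshing every two or three days. Use both, as glutathione alone may give almost no colonies. Nulls can die by apoptosis, so ferrostatin-1 is unlikely to suffice, and glutathione ethyl ester may not refill their pool. This is a recipe for pancreatic lines and results vary between labs, so check it by comparing knockout recovery with one extra, unsupplemented plate.

For the day itself:

- Fill flat-bottom plates with 150 µL of McCoy's 5A containing 20% FBS, pen/strep and both supplements, with PBS in the outer wells, and equilibrate them in the incubator. Up to half can be filtered conditioned medium.
- Dissociate thoroughly with Accutase or trypsin, since HCT116 clumps. Resuspend at 1 to 2 million cells/mL in at least 0.5 mL of calcium-free PBS with 2% FBS, 1 mM EDTA and 25 mM HEPES. Pass through a 40 µm strainer and keep on ice.
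- Bring untransfected cells for gating and DAPI to exclude dead cells. Gate on singlets, and sort a non-targeting control too.
- Put 100 cells in one well per plate to help you focus the microscope, and collect leftover positives in bulk as a backup and to check editing.

Return the plates to the incubator promptly and disturb them only for gentle feeds. After five days, mark wells with a single colony, and move clones to 24-well plates at two to three weeks, still supplemented. Keep the small, slow colonies, as they may be your knockouts. Screen by amplicon sequencing and western, confirm with a glutathione assay on well-washed cells (it should stay low despite the supplements), and freeze early. Aim for two or three knockouts per guide.

If the sort proves too harsh, recover the bulk population and dilute it to 0.5 cells per well.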